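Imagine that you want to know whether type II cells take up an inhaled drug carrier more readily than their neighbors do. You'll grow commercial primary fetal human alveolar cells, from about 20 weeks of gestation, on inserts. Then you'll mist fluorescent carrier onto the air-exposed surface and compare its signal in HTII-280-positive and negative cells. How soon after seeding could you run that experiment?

Allow about three weeks, because your comparison needs type II cells, and they accumulate after the sheet closes. They become more numerous submerged than in air, so if you lift at confluence, around day three, you'll probably have fewer to measure. Keep both chambers filled for seven to fourteen days, never longer, using alveolar medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide throughout. Then give them seven to fourteen days in air. The population survives a day-fourteen lift, so lift then and mist on day twenty-one.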